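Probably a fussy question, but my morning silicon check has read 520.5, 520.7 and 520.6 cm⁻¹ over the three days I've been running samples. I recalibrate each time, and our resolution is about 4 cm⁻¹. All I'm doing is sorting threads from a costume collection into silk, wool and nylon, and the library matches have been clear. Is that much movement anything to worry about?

No, that's nothing to worry about. A spread of 0.2 cm⁻¹ over three days is normal, and all three readings agree well with the accepted silicon value of about 520.7 cm⁻¹.

The movement is only a twentieth of your resolution, and silk, wool and nylon differ in their whole band patterns, so it won't affect your matches. Keep logging the morning check and carry on, with no need to rerun anything. I'd only investigate if the reading jumped by about 1 cm⁻¹ or more and recalibrating didn't bring it back.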